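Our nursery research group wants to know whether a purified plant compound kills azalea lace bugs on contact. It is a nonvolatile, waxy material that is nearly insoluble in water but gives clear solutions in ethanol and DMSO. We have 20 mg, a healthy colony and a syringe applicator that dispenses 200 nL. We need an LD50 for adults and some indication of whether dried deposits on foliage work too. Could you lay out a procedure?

Put 0.01% Tween-80 in every dosing solution and control from the first run. It is tempting to apply your clear ethanol solution directly, but lipophilic compounds delivered that way can appear inert at ten times a dose that would otherwise kill. Improved spreading and uptake on wax is the likely reason surfactant helps, although that is unconfirmed.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol. Take 100 µL of this and bring it to 10 mL with ethanol again to obtain your working vehicle.
2. Calculate concentration in mg/mL as dose in ng divided by droplet volume in nL. For a top dose of 300 ng, you need 1.5 mg/mL.
3. Make four successive threefold dilutions in the working vehicle, which holds the surfactant constant. Adjust the range after a small pilot.
4. Chill the adults and place 200 nL on the underside of each abdomen. Allow about ten bugs per dose and ten for vehicle alone, and run three cohorts.
5. Count deaths at 24 hours. Vehicle mortality should be less than 10%. With T as the treated fraction dead and C as the control fraction, calculate (T − C)/(1 − C), then fit the dose–response curve. State the vehicle beside the LD50.
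6. For foliage, dilute a DMSO stock into water with 0.01% Tween-80, giving every group about 0.1% DMSO. Dry the deposits and cage the bugs on them. Record intoxication and death separately each day for three days, as killing may be slow.
7. Compare identical doses with and without surfactant, giving each version its own control. A response confined to the surfactant version shows that delivery was the constraint. Only if neither works should you pursue other adjuvants, solvents, higher doses, synergists or injection.

This advice is extrapolated from narrow evidence in psyllids. Your controls and the last step will tell you whether lace bugs tolerate this level and whether it helps.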